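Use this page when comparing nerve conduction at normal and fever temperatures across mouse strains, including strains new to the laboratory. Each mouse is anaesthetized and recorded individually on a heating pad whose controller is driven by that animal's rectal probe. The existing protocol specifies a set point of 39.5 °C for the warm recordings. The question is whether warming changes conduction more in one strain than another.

1. Use the same 39.5 °C set point for every strain. The controller measures body temperature and adjusts the heat for each animal automatically.
2. Proceed without a separate search for each strain's setting. That is needed for awake mice in air of fixed temperature, where strains can require settings about 5 °C apart. Here you set body temperature itself.
3. Check and secure the probe, because a displaced probe reads low and drives excess heating.
4. Record once the temperature is steady, and monitor the animal as usual, since anaesthetic depth can change.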